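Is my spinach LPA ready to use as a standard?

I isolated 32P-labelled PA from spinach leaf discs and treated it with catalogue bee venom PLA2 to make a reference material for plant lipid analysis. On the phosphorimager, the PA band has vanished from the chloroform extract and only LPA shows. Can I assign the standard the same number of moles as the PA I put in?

No, measure what you recovered. Bee venom PLA2 preparations can dephosphorylate some LPA, apparently through a contaminating phosphatase. Your imager misses both products, since the radioactive phosphate washes out and the monoacylglycerol left behind has no label. There is no established correction factor.

Isolate the LPA by preparative TLC and assign its amount by phosphate assay. To check for monoacylglycerol, run the crude and purified material alongside a standard in 60:40:1 hexane/diethyl ether/acetic acid, then spray with primuline. A lone radioactive band cannot vouch for either yield or chemical purity.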